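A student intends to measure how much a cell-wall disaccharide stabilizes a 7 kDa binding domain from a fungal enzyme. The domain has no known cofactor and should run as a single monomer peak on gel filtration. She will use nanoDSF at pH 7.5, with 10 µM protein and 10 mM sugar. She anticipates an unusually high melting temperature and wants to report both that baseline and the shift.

**1. Most people would simply melt the stock with and without sugar. What would that miss?**

Such a domain's high Tm can fall after treatment with Chelex resin, probably because stray metal was stabilizing it. Untreated melts hide this dependence, and a clean monomer peak does not exclude it.

**2. What should she compare instead?**

She should run untreated samples beside ones whose protein, buffer and sugar have each been treated with washed, buffer-equilibrated Chelex, initially about 50 mg per mL for an hour. The sugar matters because 0.1 mol% metal would supply 10 µM, equalling her protein. After removing resin and rechecking pH and concentration, she melts matched triplicates with and without sugar.

**3. Suppose treatment lowers Tm beyond replicate scatter. What should she report?**

Resin might have altered the sample, so she first confirms that about 1 mM pH-matched EDTA similarly lowers the untreated Tm and that 10 µM zinc restores the treated Tm. With that support, she reports the treated baseline and the shift Tm(treated, with sugar) − Tm(treated, alone), stating the treatment.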